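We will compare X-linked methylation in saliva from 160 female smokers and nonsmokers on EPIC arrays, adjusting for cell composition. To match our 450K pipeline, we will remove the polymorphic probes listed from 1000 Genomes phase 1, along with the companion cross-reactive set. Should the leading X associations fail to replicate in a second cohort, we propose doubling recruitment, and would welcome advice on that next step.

Before paying for more participants, consider that the proposal borrows a general exclusion list for a question about one small part of the genome. Such a list passes whatever it never assessed, so an unexamined region comes out looking clean.

Here that region is the X. Probes overlapping variants would stay in, and chance differences in genotype between your groups could pass for smoking effects that vanish in another cohort.

Polymorphic-probe lists cover the sex chromosomes unevenly, probably in part because of the reference versions behind them. Yours, Chen 2013, flags no X or Y probes, although its cross-reactive companion covers both. Its array-wide removal rate therefore says nothing about the X. As a 450K list, it also omits every probe new to EPIC.

I would make refiltering the next step, and preferably the first. Intersect each candidate list with the EPIC manifest, count unique probes by chromosome, and adopt a recent annotation with X entries. Roughly 150–180 X probes go on the 450K at allele frequencies above 1%, but EPIC needs its own count. Then see whether the failed associations are among the newly flagged probes.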